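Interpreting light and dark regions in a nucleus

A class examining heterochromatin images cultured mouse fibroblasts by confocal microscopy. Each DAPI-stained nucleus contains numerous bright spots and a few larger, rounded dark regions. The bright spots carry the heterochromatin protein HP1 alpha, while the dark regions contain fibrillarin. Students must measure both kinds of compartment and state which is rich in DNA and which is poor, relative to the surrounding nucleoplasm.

A hasty report might call the dark regions hidden stores of heterochromatin, borrowing an exception from ciliates. In developing Tetrahymena macronuclei, Pdd1p-positive bodies are faint with DAPI but intense with anti-DNA antibody, and they probably concentrate DNA. Assessing those bodies calls for the antibody, supported by in situ hybridization. An unidentified dark compartment elsewhere would also deserve an independent DNA label.

Here, however, fibrillarin identifies the dark regions as nucleoli. These consist largely of RNA and protein and really are poor in DNA. The heterochromatin lies in the chromocenters, which are DAPI-bright as expected in mouse cells. The ordinary reading therefore stands, and the existing images are sufficient.

Select unsaturated single sections, and outline nucleoli from fibrillarin and chromocenters from HP1 alpha. Measure mean DAPI intensity in each and in nucleoplasm that excludes both. Subtract background from every mean, then divide each compartment's value by the nucleoplasmic value. Keep the bright chromatin bordering nucleoli outside their outlines. Expect ratios below 1 for nucleoli and above 1 for chromocenters. Report the numbers as relative staining, and describe the compartments as DNA-poor and DNA-rich, respectively.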